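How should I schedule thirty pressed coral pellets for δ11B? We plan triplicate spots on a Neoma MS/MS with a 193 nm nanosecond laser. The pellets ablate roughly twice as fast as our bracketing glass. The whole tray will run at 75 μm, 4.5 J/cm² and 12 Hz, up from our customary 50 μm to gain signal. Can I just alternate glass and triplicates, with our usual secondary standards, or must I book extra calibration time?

Best answer: Changing a setting for signal raises the question of whether the calibrant has been left behind, since it can only correct errors that it also experiences. On your instrument, carbonate ablated with a wider beam than the glass reads high in δ11B, the reverse of what older machines show and plasma loading predicts.

That requires two different diameters, however, and your whole tray, glass included, moves to 75 μm. The pellets will still shed more material, but on this system equal diameters give the least bias even with a twofold difference in ablation rate. Shrinking their spots to balance the mass would only cost signal.

Book your normal time, and alternate glass and triplicates at 75 μm, with the secondary standards in their usual places.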